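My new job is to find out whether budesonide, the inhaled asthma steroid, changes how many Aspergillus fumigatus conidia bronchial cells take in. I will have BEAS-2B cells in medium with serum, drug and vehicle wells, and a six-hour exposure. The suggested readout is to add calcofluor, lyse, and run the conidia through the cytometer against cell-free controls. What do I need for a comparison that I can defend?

I need to see where the spores are. On these cells in serum, most conidia come out calcofluor-negative despite being outside, even with gates matched for time and medium. Flow would inflate uptake, and I could mistake a staining difference for a drug effect on entry.

So I'll prestain the conidia with calcofluor, identically for both groups since that might itself affect uptake. After fixing, I'll mark membranes with fluorescent wheat germ agglutinin and take confocal stacks through whole cells. I'll compare budesonide with vehicle on the share of cell-associated conidia fully enclosed.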